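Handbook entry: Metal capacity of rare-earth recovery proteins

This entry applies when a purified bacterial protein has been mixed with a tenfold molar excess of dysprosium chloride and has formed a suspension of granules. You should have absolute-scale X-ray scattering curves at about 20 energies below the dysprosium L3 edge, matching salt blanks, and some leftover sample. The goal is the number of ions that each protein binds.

1. Give the model sphere three components: protein·Dyₓ (1), protein-free DyCl₃ (2) and water. Granules may accumulate salt that blank subtraction leaves behind, and a protein–metal sphere counts it as bound, potentially inflating capacity tenfold.

2. Calculate nᵢ = φᵢdᵢN_A/Mᵢ from volume fraction, density and formula mass. Both solutes scatter, so the contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w, with Zᵢ electrons per formula and ρ_w = 0.334 e/Å³. The metal density is n_Dy = xn₁ + n₂.

3. Solve I = I_S + 2f′I_C + (f′² + f″²)I_R at each q to isolate the metal's signal.

4. Fit these terms together as Δρ²P, Δρ·n_Dy·P and n_Dy²P, where P is the absolute-scale factor for lognormal spheres. Report x, because n_Dy/n₁ includes salt.

5. Map chi-squared against x under plausible density and fraction bounds, because scattering cannot uniquely apportion the metal.

6. Measure washed pellets by ICP-OES and ultraviolet absorbance, since this model has little testing behind it. Prefer that ratio if x is poorly constrained.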